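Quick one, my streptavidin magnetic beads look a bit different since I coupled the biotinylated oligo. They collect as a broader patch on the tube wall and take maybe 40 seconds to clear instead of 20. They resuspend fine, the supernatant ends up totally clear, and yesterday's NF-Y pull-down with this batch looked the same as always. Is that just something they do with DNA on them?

Yes, that's normal. DNA makes the bead surface more negatively charged, which changes how the beads pack and can give a broader patch that collects more slowly. With easy resuspension, a clear supernatant and an unchanged NF-Y pull-down, I'd keep using the batch.

Just give them a minute or two on the magnet and pipette from the opposite wall, since a spread-out patch is easier to catch with the tip. If the smearing is a nuisance, 0.01 to 0.05% Tween 20 in the washes usually helps, if you don't already include detergent. Store them at 4 °C, and don't let them freeze or dry out.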